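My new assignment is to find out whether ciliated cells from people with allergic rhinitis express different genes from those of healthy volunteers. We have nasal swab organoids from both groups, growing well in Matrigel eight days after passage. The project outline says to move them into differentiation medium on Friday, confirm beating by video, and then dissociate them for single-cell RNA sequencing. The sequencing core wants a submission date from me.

The whole comparison depends on getting well-ciliated organoids from each donor. Nasal organoids mostly stay solid while expanding, which probably leaves their inward-facing cilia no space. A direct switch could give scant beating, and I might mistake uneven differentiation for an effect of rhinitis.

Friday will therefore be day 0 of a lumen-opening step. I will photograph the wells and change to Advanced DMEM/F-12 with just 1% each of HEPES, GlutaMAX and penicillin/streptomycin, leaving out all growth factors and inhibitors. I will refresh it on day 2. On day 4, I should see more hollow organoids and larger cavities. They then get complete PneumaCult-ALI with 10 µM DAPT every other day.

I will provisionally book day 14 for both groups. Before submitting, I will score beating across all organoids and check that FOXJ1 and SNTN have risen relative to expanding cultures.

Support for this pretreatment is qualitative, and not every lab sees a benefit. Spare wells switched directly will show whether it raises the beating fraction in our lines.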